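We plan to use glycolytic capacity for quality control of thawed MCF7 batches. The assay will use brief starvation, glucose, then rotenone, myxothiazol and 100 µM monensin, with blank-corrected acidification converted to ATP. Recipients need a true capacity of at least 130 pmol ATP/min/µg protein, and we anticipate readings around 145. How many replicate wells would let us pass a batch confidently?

Your pass mark concerns one component, while your measurement is whatever remains after subtracting a blank. Such remainders collect every contribution you haven't accounted for, and averaging removes none of them. Sports scientists who score hydration as drink minus urine likewise count stool water as fluid kept in the body.

For you, any non-glycolytic signal would count towards the specification, so a weak batch could pass with tight error bars.

Under this treatment, MCF7 cells without sugar show an unexplained apparent capacity of about 15–18% of the glucose reading. That's only a planning figure, but it means roughly 25 units against your margin of 15. Before adding replicates, give each batch glutamine-only and pyruvate-only wells, handled identically. Choose replication from the scatter in glucose minus floor, and pass batches that clear 130 both before and after subtraction. Hold those that clear it only before, and compare their lactate release with proton production to judge whether subtraction is warranted.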